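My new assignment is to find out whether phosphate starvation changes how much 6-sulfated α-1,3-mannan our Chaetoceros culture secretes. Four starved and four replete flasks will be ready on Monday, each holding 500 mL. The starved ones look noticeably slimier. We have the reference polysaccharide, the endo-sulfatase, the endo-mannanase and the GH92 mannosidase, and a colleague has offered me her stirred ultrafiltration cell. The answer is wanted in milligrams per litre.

The stirred cell alone will not do. Whatever makes that slime would probably be concentrated along with my target, and crude exudate can shut these enzymes down entirely. I could mistake inhibition in the starved flasks for a halt in secretion. Any zero obtained that way would be inconclusive.

So I start with anion exchange. On spare medium, I will run a series of salt steps and acid-hydrolyse each to see which is rich in mannose. I expect the target around 2 M NaCl. If that holds, I load 200 mL of filtrate per flask, wash at 1.35 M, elute at 2.5 M and desalt. A known mass of reference mannan takes the same route to give me recovery, probably about four fifths.

Next I split each eluate. One half receives the three enzymes in excess, at 0.01–0.1 mg/mL, and the other stays undigested. Both sit in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and calcium-supplying sea salts.

Then I read both halves by PAHBAH. Digestion largely stops at mannose-6-sulfate, which a free-mannose test would miss unless I added an exo-acting sulfatase to remove that last sulfate.

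The difference between halves, read against digested reference mannan and scaled to the whole eluate, gives the mass. I then calculate mg/L = eluate mg ÷ (recovery × litres loaded), which means dividing by 0.16 for 80% recovery from 0.2 L. Weighing isolated material instead could underestimate it severalfold.

Finally, any blank eluate gets a reference spike, alongside the same spike in buffer. Equal increases justify "not detected" for this particular structure. A shortfall sends the eluate back for more purification.

The inhibition is poorly characterised, and quantitative use is not established across species. I will therefore also spike one positive eluate from each treatment before trusting a difference between them.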